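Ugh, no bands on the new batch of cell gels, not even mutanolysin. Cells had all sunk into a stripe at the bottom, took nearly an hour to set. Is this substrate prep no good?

The substrate is probably fine. An hour to set points to slow polymerisation, which let the cells sink and left nothing to clear where the enzymes ran. Recast with the same prep, aiming for a set in 10 to 15 minutes.

- Tired APS is the likeliest cause. Make a fresh 10% solution and use 50 to 100 µL, plus 10 µL TEMED, per 10 mL of gel.
- Cold or aerated mix also sets slowly, so bring it to room temperature and degas for 10 minutes.
- If it's still slow, replace the TEMED, then the APS powder and acrylamide.
- Clumps sink quickly even in a good gel. Disperse the cells thoroughly, with brief sonication if needed, and swirl just before pouring.

Before casting, try 1 mL of mix with and without cells. If both are slow, blame the reagents. If only the one with cells is slow, wash them two or three times in water to remove carryover.

Meanwhile, dilute some substrate to an OD600 of about 0.6 in your usual buffer and add mutanolysin. A clear fall within an hour at 37°C, against an untreated tube, shows it's digestible. If nothing happens, repeat with fresh enzyme and the old batch, if you have any, before remaking the prep.

The new gel should look evenly cloudy from top to bottom before you load it.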